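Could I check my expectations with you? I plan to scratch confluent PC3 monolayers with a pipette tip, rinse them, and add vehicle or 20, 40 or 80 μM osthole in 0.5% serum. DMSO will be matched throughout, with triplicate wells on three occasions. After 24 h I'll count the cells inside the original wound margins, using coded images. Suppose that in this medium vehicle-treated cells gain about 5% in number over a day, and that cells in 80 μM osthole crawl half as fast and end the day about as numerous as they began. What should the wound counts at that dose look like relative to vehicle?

You should see roughly half as many cells inside the wound margins at 80 μM as with vehicle, provided the vehicle wounds haven't already filled by 24 h.

The count mostly reflects how far the cell sheets advance, so halving the crawling speed should about halve the number that cross the original edges. My one hesitation would be whether osthole also lowers the count by killing cells or stopping division, since either can pass for slower migration. But how much could that contribute here? In 0.5% serum your controls gain only about 5%, and the treated population holds steady, so there is little growth to block and no net loss of cells. If 100 cells crawled into a control wound, division might bring that to 105, against about 50 with osthole. That shifts the ratio from 50% to roughly 48%, which will be lost in the variation between scratches.

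With DMSO matched and the images coded, you can read that drop as reduced migration and run the assay as planned.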